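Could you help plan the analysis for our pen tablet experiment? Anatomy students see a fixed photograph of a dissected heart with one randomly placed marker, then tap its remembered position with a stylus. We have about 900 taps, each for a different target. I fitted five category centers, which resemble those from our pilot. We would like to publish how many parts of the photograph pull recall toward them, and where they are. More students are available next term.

Use next term to measure the whole distribution by serial reproduction. A five-center fit returns five however many regions exist, collapsing ridges and close neighbors into points. Agreement with your pilot does not test that number, and neither would moving the centers onto anatomical landmarks. One tap holds only a weak bias, whereas relaying taps lets shared biases accumulate.

1. Seed about 500 chains with uniformly random marker positions.
2. Present the photograph and marker for one second, wait one second, and collect the tap with the photograph randomly displaced on the tablet. Keep contrast constant.
3. Give that position to a student new to the chain, and repeat for about 20 generations. If students share a prior and sample from their posterior, the chains converge to that prior.
4. Compare the last few generations, and continue if the distribution is still moving.
5. Smooth the endpoints with Gaussian kernels about 0.04 of image size wide, using the within-chain standard deviations as a guide.
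6. Describe each region's location, strength and elongation. Expect graded concentrations, plausibly along borders and junctions. Count only peaks found in both halves of the chains and at several kernel widths.

Add some controls. Random filler trials should leave the map unchanged if there is no carryover, and chains run within individuals should give similar maps if the prior is shared. Taps can also gather wherever precision is high, so test whether errors at neighboring positions agree in direction beyond chance. Measure precision separately with same-or-shifted judgments across a grid.

Publish the map, giving exposure, contrast and smoothing with any count, since brief viewing can simplify the pattern. It describes your group over a delay of seconds. Evidence that this approach is more reliable than prototype fitting with equal data is thin, so compare split-half agreement for both on your photograph.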